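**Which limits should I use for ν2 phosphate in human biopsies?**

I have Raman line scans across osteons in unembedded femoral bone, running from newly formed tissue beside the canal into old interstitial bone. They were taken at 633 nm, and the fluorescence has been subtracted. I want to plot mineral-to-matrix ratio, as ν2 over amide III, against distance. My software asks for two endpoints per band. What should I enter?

**Best answer:** Use the peak-fitting tool, because no pair of endpoints isolates this band. Bone matrix adds a shoulder around 393 cm⁻¹, extending over roughly 380–410 cm⁻¹. Wide limits count it as mineral, inflating your youngest tissue proportionally most. A baseline endpoint placed on it removes real phosphate. Even tight limits admit some organic signal.

1. Cut out 375–500 cm⁻¹. If there is leftover background, first subtract a line through about 370–378 and 495–505 cm⁻¹. Stay clear of the other organic band at 520–545 cm⁻¹.
2. Fit your average spectrum with five non-negative Gaussians. Restrict the organic centre to 388–397 cm⁻¹. Start the phosphate centres at 420, 430, 450 and 460 cm⁻¹, capping their widths so they cannot swallow the shoulder. Adjust these settings to suit your data.
3. Fit every scan position, keeping centres and widths close to those of the average.
4. Calculate each area as 1.0645 × height × full width at half maximum. **Add the four phosphate areas and leave out the organic one**, then divide by amide III. Don't assign meaning to the four separately.

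The residuals should show no structure at 380–410 cm⁻¹, new starting values should return the same total, and the organic area should follow amide III. Note the ν1 phosphate width too, since poorer crystallinity raises relative ν2 area, although this mainly affects comparisons with highly crystalline apatite.

The approach rests on few specimens and lacks calibration against independent mineral content, so run controls if you can spare tissue. Hypochlorite-deproteinised bone should need just four Gaussians. EDTA-demineralised bone reveals the shoulder's shape and, scaled to your amide III, estimates the organic signal still under the phosphate.

If noise makes the fits unstable, integrate 410–460 cm⁻¹ above the same baseline and state that some matrix bias remains.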